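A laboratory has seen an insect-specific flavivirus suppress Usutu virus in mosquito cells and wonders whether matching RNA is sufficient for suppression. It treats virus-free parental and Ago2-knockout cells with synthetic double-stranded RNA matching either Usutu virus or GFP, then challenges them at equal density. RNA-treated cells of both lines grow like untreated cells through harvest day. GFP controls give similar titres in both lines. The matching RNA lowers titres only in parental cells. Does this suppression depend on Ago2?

Compare the lines directly, using each one's GFP control as its baseline.

**1. When would such a comparison mislead, and does that apply here?**

It misleads when a replicating first virus overwhelms cells deficient in RNA interference, leaving them too sick to produce the challenger. Here the pretreatment is a nonreplicating RNA, and treated cells grow normally. There is no first infection to damage the knockout.

**2. How should the effect be calculated?**

In every independent experiment, find log10(titre with GFP RNA / titre with matching RNA) for each line. A value of one means tenfold suppression, and zero means none. Estimate the parental-minus-knockout difference with a confidence interval, because that difference is what tests dependence on the gene.

**3. What may the laboratory conclude?**

A reproducible effect in parental cells that disappears in the knockout supports the usual reading, which is that suppression by matching RNA requires Ago2. Whether the live insect-specific virus suppresses Usutu virus by the same route is a separate question that this experiment does not address.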